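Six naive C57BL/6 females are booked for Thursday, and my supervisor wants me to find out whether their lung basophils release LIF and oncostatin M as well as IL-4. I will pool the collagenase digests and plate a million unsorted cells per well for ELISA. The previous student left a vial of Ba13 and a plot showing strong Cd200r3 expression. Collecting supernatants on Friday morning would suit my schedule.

That plot doesn't guarantee secretion. In lung digests, 1 µg/mL Ba13 will likely leave all three cytokines flat, making capable basophils look inert. I need MAR-1, the anti-FcεRIα antibody, at 1 µg/mL, and these naive cells should need no priming. Friday is also too late, since background climbs and the LIF increase disappears by 24 hours. I'll collect on Thursday, 3 hours after stimulation. Labs don't all agree on this, so I'll keep a few Ba13 wells, add unstimulated and isotype controls, and see which antibody pushes IL-4 above its isotype.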